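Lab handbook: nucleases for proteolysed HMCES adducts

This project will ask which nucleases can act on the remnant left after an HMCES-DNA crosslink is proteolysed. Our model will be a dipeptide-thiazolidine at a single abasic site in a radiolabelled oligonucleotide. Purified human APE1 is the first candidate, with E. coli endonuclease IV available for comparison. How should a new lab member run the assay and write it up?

APE1 incision of this adduct depends strongly on magnesium. It is barely detectable in standard buffer, even with micromolar enzyme, but proceeds slowly at 0.1 mM MgCl2 and pH 6.8. Raising only the pH reduces cutting, while raising magnesium to 10 mM abolishes detectable incision.

1. Anneal gently, because the adduct is heat-labile. One option is 60 fmol of labelled strand with 200 fmol of complement per 10 µl reaction, at 4°C for ten minutes.

2. Prepare both buffers, since the standard one alone gives a false negative. Use 20 mM HEPES-NaOH pH 7.5 with 10 mM MgCl2, and 30 mM HEPES-NaOH pH 6.8 with 0.1 mM MgCl2. Each contains 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Allow for stock EDTA, which binds magnesium.

3. Titrate APE1 at 30°C in low magnesium. Expect saturation at 10–20 nM with 6 nM duplex, and repeat the titration whenever the DNA concentration changes.

4. Sample from 5 to 40 minutes, because only time helps beyond saturation. Expect a quicker first five minutes, then a half-life somewhat under twenty minutes.

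5. Include no-enzyme and APE1 plus 10 mM EDTA reactions to show adduct stability, and AP and lesion-free duplexes to show activity and specificity. Endonuclease IV needs no buffer change.

6. Run 20% urea-PAGE and quantify the adduct band, since contaminating AP DNA gives the same 5′-labelled product.

7. Repeat with a 3′ label to exclude AP cleavage and exonuclease activity. True incision leaves a peptide-bearing fragment above the AP product. An AP-sized fragment alone suggests reversal or contamination.

With that fragment in hand, you can write "APE1 incises 5′ to the dipeptide adduct at low magnesium." Writing "APE1 repairs HMCES crosslinks in cells" would overreach. If the adduct survives excess enzyme and long incubation in both buffers while the control is cut, write "resistant in these buffers." Otherwise, test physiological magnesium before committing to cell work.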